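How much does a good inspection result promise? Microchannels cast in a water-softening composite reproduce their mold faithfully, then lose much of their depth when soaked and sealed. A measurement taken before those steps promises more flow than the finished device delivers.

Algae held in darkness can keep a normal-looking fluorescence ratio with no detectable photosynthetic electron transport. The ratio describes the potential of whatever machinery still fluoresces, without making it work under sustained light. Both readings are accurate, but both stop short of the harder requirement.

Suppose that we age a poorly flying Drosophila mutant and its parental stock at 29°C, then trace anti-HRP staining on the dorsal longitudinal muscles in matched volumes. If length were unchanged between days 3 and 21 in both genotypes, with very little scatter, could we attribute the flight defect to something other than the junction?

This inference also leaps from a modest requirement to a demanding one, and so overlooks any failure between them. Neuronal membrane stands where the unsealed channel and the residual fluorescence stood, while intact synapses remain unexamined. However precise the lengths, we could abandon the junction wrongly.

In aging mutants with poor flight, arbors commonly stay level or lengthen as synapses break down. Synapsin and dPak reveal the loss much more consistently, so examine them before deciding.

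1. Co-stain both genotypes for HRP, Synapsin and dPak at both ages.
2. Identify boutons from HRP alone, and score each marker against a young-control threshold.
3. Test the positive percentages for a genotype-by-age interaction.
4. Report excess marker loss as support for a maintenance defect, and compare it with flight, since staining alone doesn't prove functional failure.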